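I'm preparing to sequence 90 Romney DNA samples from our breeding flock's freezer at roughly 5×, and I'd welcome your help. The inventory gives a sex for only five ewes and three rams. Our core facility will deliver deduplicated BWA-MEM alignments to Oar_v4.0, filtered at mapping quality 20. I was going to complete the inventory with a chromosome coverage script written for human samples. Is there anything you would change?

I would check the script's thresholds against your eight recorded sheep before accepting any calls. Human settings usually require an X-to-autosome ratio above 0.80 for a female. Alignments like yours put ewes at about 0.75 and rams a touch above 0.4, perhaps because the assembly is incomplete or the filter removes a larger share of X reads. Many of your ewes could come back unassigned.

Start by turning each chromosome's count into reads per base. The ratio you want, Rx, is the X figure divided by the average autosomal figure. Also divide X by each of the 26 autosomes individually, and take the standard deviation of the results over √26 as your SE.

Next, chart all 90 values with the eight in colour. The five ewes should belong to an upper cluster at nearly double the level of the one holding the three rams.

If both clusters are low as described, set the script to report XX when Rx − 1.96 × SE clears 0.65, XY when Rx + 1.96 × SE falls below 0.50, and undetermined otherwise. Keep those settings for the inventory if all eight are called correctly.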